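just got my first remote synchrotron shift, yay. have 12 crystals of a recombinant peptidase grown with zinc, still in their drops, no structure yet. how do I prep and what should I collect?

Congratulations! Aim for a good native dataset plus zinc anomalous data, which can locate the metal and may phase the structure. Ask your local contact now about pucks, pins, shipping dates and safety forms, confirm that the beamline reaches 9.7 keV, and test your remote login.

Try your cryoprotectant on the worst crystal first. Start with mother liquor plus 20 to 25% glycerol or ethylene glycol, or use sodium malonate or oil for high-salt conditions, remembering that malonate can bind zinc. Match the loop to the crystal, dip for a few seconds and plunge into liquid nitrogen. Split the crystals between two cryoprotectants, and rinse three or four in zinc-free solution to reduce background. Record puck positions, ship in a fully charged dry shipper, and keep a couple of crystals at home for seeds.

On the day, screen everything with two images 90 degrees apart and rank them. From the best, collect 360 degrees in 0.1 degree images at the standard energy, keeping the dose to about 5 MGy and setting the detector a little beyond the visible resolution. Staff can suggest the transmission.

Take a fluorescence spectrum of a rinsed crystal, since recombinant proteins can carry nickel, iron or manganese despite added zinc, and these also give anomalous peaks at the standard energy. Then scan the zinc edge near 9.66 keV and collect two or three 360 degree sweeps at the peak, at about 1 MGy each, on a fresh crystal. Add a matching sweep on that crystal at 9.60 keV, where true zinc peaks should nearly vanish while those metals' peaks persist. If the crystals are small or fade quickly, merge shorter sweeps from several.

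Check autoprocessing as you go for completeness, anomalous signal and twinning, and recollect while you can. Have an AlphaFold model ready with its low-confidence regions trimmed, because molecular replacement is the likeliest route and may work during the shift, with zinc SAD as your fallback. Write your priority list beforehand and get a colleague to take notes, as the time goes fast.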